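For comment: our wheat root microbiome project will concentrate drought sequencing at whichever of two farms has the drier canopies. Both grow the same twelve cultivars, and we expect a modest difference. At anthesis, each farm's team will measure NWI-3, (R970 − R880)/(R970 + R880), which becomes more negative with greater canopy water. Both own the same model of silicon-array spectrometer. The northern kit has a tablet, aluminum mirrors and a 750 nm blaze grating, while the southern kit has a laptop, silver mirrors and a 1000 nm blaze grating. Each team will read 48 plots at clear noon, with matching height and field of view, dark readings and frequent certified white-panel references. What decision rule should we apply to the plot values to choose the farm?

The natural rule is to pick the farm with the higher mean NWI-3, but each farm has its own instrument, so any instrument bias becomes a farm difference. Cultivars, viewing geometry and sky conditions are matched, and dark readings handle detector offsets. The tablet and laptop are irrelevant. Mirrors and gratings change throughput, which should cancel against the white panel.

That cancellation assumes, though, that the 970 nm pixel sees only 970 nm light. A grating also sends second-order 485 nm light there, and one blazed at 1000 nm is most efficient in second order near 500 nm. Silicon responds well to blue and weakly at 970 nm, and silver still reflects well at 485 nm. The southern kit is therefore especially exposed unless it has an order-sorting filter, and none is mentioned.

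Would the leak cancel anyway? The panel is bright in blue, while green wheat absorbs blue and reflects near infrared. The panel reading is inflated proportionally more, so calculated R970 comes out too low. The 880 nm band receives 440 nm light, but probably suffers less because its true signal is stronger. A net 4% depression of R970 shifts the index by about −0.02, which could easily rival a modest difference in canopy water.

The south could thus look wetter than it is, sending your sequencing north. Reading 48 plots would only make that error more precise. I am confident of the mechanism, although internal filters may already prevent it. Would blocking the blue then make the kits agree? It would close only one route. Scattered infrared light and any dark signal left after subtraction also add to the readings, so the panel does not divide them out. They matter most where the true signal is weak, as at 970 nm, and different mirrors and gratings deliver different amounts of true signal there. I therefore cannot predict the size or sign of the total offset. It has to be measured.

Bring the kits together before anthesis and read the same plots simultaneously, spanning wet to dry canopies, with the same panel, geometry and processing. Plot the difference between kits against their mean. If it is flat, correct one kit by the average difference, and if it trends, fit a line allowing error in both instruments. Confirm on held-out plots, preferably from another day, that corrected differences center on zero.

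Then put both farms' readings on that scale, average plots within cultivar, and calculate the twelve north-minus-south differences. Build a 95% interval for their mean that includes the calibration uncertainty. Choose north if it lies wholly above zero and south if wholly below. If it spans zero, the index has not separated the farms, and you should choose on logistics.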